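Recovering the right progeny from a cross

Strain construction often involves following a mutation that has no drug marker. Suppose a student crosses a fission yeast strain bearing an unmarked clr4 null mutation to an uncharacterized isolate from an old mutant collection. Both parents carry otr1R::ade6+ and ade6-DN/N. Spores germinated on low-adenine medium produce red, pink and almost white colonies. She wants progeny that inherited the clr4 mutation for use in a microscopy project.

Her best guide is the clr4 null parent itself. She should streak it, a silenced control and the progeny on one low-adenine plate, incubate for four days at 30 °C, and keep the progeny that share its shade. She should expect these to be pink.

The familiar description of clr4∆ as white applies to cells with ade6-m210 at the native locus, where only a faint tint remains. In cells with the deletion allele ade6-DN/N, the same total absence of H3K9 methylation leaves obvious color. An almost white segregant thus suggests that something else is contributing, perhaps a chaperone or RNA polymerase II mutation from the other parent. It may even have a silent reporter. In epe1∆ cells, for instance, stray heterochromatin can switch off ade5 and prevent pigment from forming. Measuring reporter RNA by RT-qPCR reveals whether silencing persists.

Color only narrows the field, and laboratories do not all see the same pattern. She should check it by genotyping clr4 in her chosen pinks and a few whites.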